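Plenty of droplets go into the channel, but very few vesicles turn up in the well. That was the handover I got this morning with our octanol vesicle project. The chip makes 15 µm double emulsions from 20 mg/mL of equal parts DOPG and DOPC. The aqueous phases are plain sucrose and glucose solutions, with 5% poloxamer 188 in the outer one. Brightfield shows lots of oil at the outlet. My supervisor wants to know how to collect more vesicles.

Most people would add surfactant for stability or turn up the pumps. Both could backfire. We use no glycerol, and under that condition 5% poloxamer can itself cause rupture as the oil dewets, while faster flow can keep oil from separating. Still, the same concentration gives some labs intact vesicles and others next to nothing, and the cause of that split is unknown. I need to look before changing anything.

Brightfield could simply be hiding our vesicles, so I will label the membranes, load calcein and collect for a few minutes. If the dye ends up in the bath and filled vesicles are rare, I will lower the outer poloxamer to 1 mg/mL, which is 0.1% w/v, and count again.

Vesicles that then keep both their dye and an oil pocket have stalled. For salt-free solutions like ours, the leads come from only one setup. I can run near 1 mm/s under a 12.5 µm ceiling, enrich the octanol to 25 mg/mL with two-thirds DOPG, or finish with 2,000 × g for one minute.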